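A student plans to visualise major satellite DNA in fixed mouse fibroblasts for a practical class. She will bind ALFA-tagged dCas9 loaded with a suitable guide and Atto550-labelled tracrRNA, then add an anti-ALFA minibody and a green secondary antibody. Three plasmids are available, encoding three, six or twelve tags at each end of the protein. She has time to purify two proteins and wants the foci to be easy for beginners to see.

**Question 1. Which protein should be her first choice, and why?**

She should choose six tags at each end. With minibody and secondary detection, signal grows almost in step with total tag number from three to twelve. The smallest protein may seem the cautious option, but it is likely to be only half as bright.

**Question 2. Could she do better with the largest protein, or by adding short linkers to the smallest?**

Neither is likely to help. Twelve tags at each end gives weaker labelling with more background, perhaps because so many tags interfere with dCas9. Short linkers have no measurable effect on brightness and cannot substitute for copies.

**Question 3. How can she tell whether this holds in mouse cells?**

The guidance comes only from a plant centromere repeat, so she should purify the three-per-end protein as her comparison. At matched concentrations, she calculates (green foci − green background) / (red foci − red background) in 25 to 50 nuclei each, taking background within the nucleus. She also examines absolute brightness, because the ratio can mask poor binding.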